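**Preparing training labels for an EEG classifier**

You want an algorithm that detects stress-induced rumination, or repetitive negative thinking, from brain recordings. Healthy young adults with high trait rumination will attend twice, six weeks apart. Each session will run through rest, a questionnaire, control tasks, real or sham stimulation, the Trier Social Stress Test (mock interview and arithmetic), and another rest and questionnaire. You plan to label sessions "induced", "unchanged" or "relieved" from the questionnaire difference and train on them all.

**Problem.** The labels will be entangled with session number. In this population and procedure, about 40% rise reliably above the opening score on first exposure, and next to none on the second. A classifier could score well just by recognising first sessions. Heart rate and negative mood still increase on the repeat, so they cannot validate the labels.

"Relieved" is also unjustified. Around a third end the second session reliably below their opening score, but the drop may precede the interview. Averaged over both sessions, scores dip before stress and then recover. That course has not been established for second sessions separately.

**Procedure.**

1. Pilot both sessions. Give the questionnaire after matching seven-minute rests at the start and after stress, and again right before the interview.
2. For each of the two baselines, calculate (post − pre) / (SD × √(2 × (1 − r))). This is the reliable change index, with SD the baseline standard deviation and r the questionnaire's reliability. Reuse the denominator across sessions.
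3. Tally increases above 1.96, decreases below −1.96 and unchanged cases for each session, separating trait groups if you add low ruminators. Expect about 2.5% in each tail from error.
4. Plot all three raw ratings to see when any decline occurs.

**Action.** Rename "relieved" as "below baseline". If scores increase only from the pre-interview rating, report both sets of labels, note that this rating did not follow rest, and do not mark the induction as failed. If both sessions rise comparably, use both and account for treatment order. If the second alone shows no mean rise and roughly chance-level increases from both baselines, drop it and recalculate the sample size.

For now, budget for one exposure per volunteer and build the main training set from first sessions.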